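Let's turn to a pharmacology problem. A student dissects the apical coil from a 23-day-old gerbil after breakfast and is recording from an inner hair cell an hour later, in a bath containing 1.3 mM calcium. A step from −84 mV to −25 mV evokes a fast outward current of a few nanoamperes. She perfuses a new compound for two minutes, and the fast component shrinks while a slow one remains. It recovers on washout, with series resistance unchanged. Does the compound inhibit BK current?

Yes, that is the sensible reading. You would hesitate with week-old explants, because days in millimolar calcium deprive these cells of resting transducer current. They then lose BK by about day 5 and regain an immature inward rectifier, and culturing in 40 µM calcium helps preserve the BK. But her tissue is an hour old, and the effect reverses. She can keep her bath as it is, measure the current 0.7–1 ms into the step, and calculate fractional inhibition as one minus the current in drug divided by the control current.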